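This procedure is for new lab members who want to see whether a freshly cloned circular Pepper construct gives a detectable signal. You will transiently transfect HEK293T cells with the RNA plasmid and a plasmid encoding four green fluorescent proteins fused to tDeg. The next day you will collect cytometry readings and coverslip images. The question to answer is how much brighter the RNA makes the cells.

1. Use a UbC-driven reporter, since this choice largely sets the contrast. In these cells UbC is nearly dark without Pepper and activates roughly tenfold. EFS, despite the degron, is bright without Pepper and activates only about twofold. To make the plasmid, replace miniCMV in Addgene #129402 with UbC using MluI/HindIII.
2. Seed 24-well plates, and 14 mm coverslips at 1 × 10^5 cells each, 24 h ahead so that the cells attach.
3. Transfect reporter with and without Pepper in triplicate, using 500 ng per plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM. The reporter-only wells reveal fluorescence that owes nothing to the RNA.
4. Replace the medium after 5 h to remove the transfection mix, then allow 24 h for expression.
5. Trypsinize the plate, wash, and resuspend in cold PBS. Read FITC (525/40), which collects the green emission.
6. Image both sets of coverslips at matched settings so that the background is directly comparable.
7. Report your construct's activation as the UbC reporter's mean fluorescence with Pepper divided by its mean without.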